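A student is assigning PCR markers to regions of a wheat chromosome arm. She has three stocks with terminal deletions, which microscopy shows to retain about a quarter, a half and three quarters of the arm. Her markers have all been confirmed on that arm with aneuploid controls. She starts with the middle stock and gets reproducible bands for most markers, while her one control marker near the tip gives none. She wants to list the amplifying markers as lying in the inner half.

Question 1. Do the bands justify her list?

Answer. Not yet. Microscopy measures the shortened chromosome, but PCR samples the whole genome. Any distal sequence surviving elsewhere will amplify. Replicates and arm controls cannot expose this, and her one tip marker may lie in a part that really was lost.

Question 2. What should she do next?

Answer. She should score every marker, plus several known distal ones, on all three stocks and order the results by breakpoint. Losses must nest, so a marker absent from the three-quarter stock must be absent from both others. If they do, ordinary scoring stands.

Question 3. Suppose several markers repeatedly amplify only in the middle stock. Where do they belong?

Answer. They belong in the outer quarter. She should drop the middle breakpoint as a boundary, check that stock's records for other aberrations, bin with the two consistent stocks and compare with linkage positions. The real line 1AL6 (0.56) retains some distal markers in this way, which is why 1AL1 (0.17) and 1AL3 (0.61) should define the bins on 1AL.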